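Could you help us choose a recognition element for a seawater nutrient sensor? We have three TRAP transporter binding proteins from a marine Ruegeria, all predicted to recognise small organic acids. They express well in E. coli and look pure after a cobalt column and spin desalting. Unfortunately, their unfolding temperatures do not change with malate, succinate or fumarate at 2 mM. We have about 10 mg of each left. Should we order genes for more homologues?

I would give these three another chance first. Your expression host makes all those acids, and a tight binder may have arrived already loaded. Thorough dialysis can turn an absent response into a shift of the order of 10 °C. On paper, millimolar acid should stabilise loaded protein too, but in practice you cannot count on it.

Set aside a little of each preparation. Dialyse the remainder against four fresh baths in succession, stirring hard, because rebinding makes removal slow. Assay both portions at 20–40 µM with exactly the acids you used before, then extend to other organic acids. A lower baseline melting temperature after dialysis would support ligand loss.

For any protein still unresponsive, use 6 M guanidine hydrochloride, two refolding dialyses and filtration. Make sure it melts cooperatively and test again before exploring other chemistry or homologues.

Take shifts from about 2 °C upwards, plus related acids, to isothermal titration calorimetry, and choose your sensor by measured affinity. The carryover explanation is inferred from a handful of proteins, so use mass spectrometry if you want direct evidence.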